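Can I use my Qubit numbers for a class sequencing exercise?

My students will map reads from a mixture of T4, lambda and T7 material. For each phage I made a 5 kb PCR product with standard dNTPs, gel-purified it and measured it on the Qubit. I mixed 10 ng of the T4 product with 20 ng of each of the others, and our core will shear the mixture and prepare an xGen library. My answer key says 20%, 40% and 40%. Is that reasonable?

Your answer key is fine, and the deciding detail is that you mixed PCR products.

DNA taken directly from wild-type T4 particles would need different treatment. It bears glucose on hydroxymethylated cytosines, and this probably interferes with the Qubit dye enough to make readings about threefold low. The unintended extra DNA survives a single-stranded ligation prep such as xGen reasonably well, so a minority of T4 yields around two to three and a half times the intended read fraction. Drastic dropout is what you would expect from multiple displacement amplification instead.

Copying T4 with standard dNTPs preserves its sequence but leaves those modifications behind, and gel purification removes nearly all the original template. The dye sees three ordinary double-stranded fragments.

Have the students calculate each share as its mass divided by the 50 ng total, then compare that with its fraction of mapped reads. Allow some scatter for pipetting, base composition and shearing. There is no reason to multiply the T4 value by anything or to remake the mixture.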